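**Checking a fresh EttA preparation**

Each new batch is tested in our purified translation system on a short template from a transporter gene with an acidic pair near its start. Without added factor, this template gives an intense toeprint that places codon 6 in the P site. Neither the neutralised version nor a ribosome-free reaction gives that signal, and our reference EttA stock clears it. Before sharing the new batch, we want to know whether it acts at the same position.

1. Compare buffer directly with 5 µM new EttA on the native template, because loss of the existing band answers the question. The trapping mutant EttA-EQ2 is useful when an acidic peptide destabilises ribosomes so that they leave no toeprint. Here they remain visibly parked at codon 6, so leave it out.
2. Run the reference stock at the same concentration. This separates a poor batch from a fault in that day's reactions.
3. Match the volume of storage buffer in every tube, since salt and magnesium affect translation.
4. Keep the neutralised and ribosome-free controls, and load a sequencing ladder. They confirm that you are scoring the right stop, about 15–16 nucleotides beyond the P-site codon.
5. Check initiation with retapamulin, with and without the new protein. A contaminant that prevents ribosome loading would also weaken the stall signal.
6. Pass the batch if it clears the band about as well as the reference while initiation is preserved. That is the ordinary signature of a stable stall being rescued.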